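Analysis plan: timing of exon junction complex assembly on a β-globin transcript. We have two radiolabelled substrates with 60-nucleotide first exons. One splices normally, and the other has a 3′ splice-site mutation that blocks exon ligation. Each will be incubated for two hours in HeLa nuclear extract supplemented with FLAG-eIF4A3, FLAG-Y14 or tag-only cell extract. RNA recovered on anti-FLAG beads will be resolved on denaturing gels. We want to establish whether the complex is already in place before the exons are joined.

Deposition will be scored from RNA recovered in 1% Empigen BB. Mild buffer alone would also count eIF4A3 that has merely been recruited to spliceosomes.

We will halve each reaction without crosslinking, immunoprecipitating one half in mild buffer and the other with Empigen added during binding and every wash. The clamped eIF4A3–MAGOH–Y14 complex survives this detergent, so even Y14, which holds RNA indirectly, should recover spliced mRNA as our positive control.

Stalled RNA recovered above tag-only background by both baits in Empigen will indicate deposition before ligation. An eIF4A3 signal confined to mild buffer will indicate recruitment only.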